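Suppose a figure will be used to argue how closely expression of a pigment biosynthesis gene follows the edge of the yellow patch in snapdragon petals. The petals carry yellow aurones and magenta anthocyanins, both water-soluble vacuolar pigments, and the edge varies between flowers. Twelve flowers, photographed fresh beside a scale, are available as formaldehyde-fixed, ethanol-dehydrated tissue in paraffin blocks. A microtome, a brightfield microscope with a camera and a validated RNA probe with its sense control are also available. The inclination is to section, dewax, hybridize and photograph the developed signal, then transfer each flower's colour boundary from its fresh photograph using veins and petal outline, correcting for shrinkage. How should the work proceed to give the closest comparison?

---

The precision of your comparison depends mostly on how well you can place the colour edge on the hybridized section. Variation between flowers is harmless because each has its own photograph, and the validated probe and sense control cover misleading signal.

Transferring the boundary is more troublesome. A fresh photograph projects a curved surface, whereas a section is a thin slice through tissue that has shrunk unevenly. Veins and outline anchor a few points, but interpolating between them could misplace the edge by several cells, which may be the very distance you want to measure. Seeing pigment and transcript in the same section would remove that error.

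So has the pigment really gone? Nothing you describe shows that anyone has looked. Both pigments dissolve in water, which makes loss plausible, yet a piece of fixed petal may release them less readily than a thin slice washed for hours. One could argue either way about when the colour goes. Only experiment supplies the answer, which is that snapdragon's magenta and yellow patterns can outlast embedding and vanish during dewaxing and the later steps. How much stays, and how faithfully it keeps its position, is poorly established.

I would therefore photograph every section across the boundary before removing its wax, hybridize those same sections, and overlay the two images using veins and cell outlines to measure the offset in each flower. First inspect a trial section under brightfield, checking that the colour is epidermal and agrees with the fresh photograph. Where it is missing or blurred, transfer the fresh boundary and call that comparison approximate. I am fairly hopeful that usable colour remains, and sure that you should look before dewaxing.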